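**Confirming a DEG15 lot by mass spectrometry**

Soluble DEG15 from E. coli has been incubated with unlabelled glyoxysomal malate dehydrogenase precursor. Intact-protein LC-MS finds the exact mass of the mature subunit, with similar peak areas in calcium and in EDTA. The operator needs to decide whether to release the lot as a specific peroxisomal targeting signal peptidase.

**Likely cause:** General proteolysis, by DEG15 or unrelated enzymes, can cut this vulnerable junction correctly, so even an exact mass cannot prove specificity.

**Action:** Repeat with thiolase and glyoxysomal citrate synthase precursors. Release the lot only if both give mature masses missing from buffer and inactive-enzyme runs. Reject it if only malate dehydrogenase is converted. Bacterial lots may all fail, even when supplemented with calcium and calmodulin.

**Limit:** This test is not validated for routine use. Where available, run plant-derived DEG15 dimer to confirm that both products can be formed and detected.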